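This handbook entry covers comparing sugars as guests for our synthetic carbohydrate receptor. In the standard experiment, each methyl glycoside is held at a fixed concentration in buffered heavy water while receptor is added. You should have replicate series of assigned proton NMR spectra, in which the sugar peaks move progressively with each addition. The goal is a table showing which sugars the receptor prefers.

These spectra arise when a sugar enters and leaves the receptor so quickly that each proton shows one averaged peak. Some protons experience a large change on binding and others hardly any. Their fitted constants can differ enough to reorder the table, so do not rely on the anomeric peak alone. These steps require fast exchange.

1. Follow all resolved, nonexchanging protons. Record any unobserved regions so that readers know the coverage.
2. Fit each proton individually to reveal disagreement. With receptor concentration L in excess, use δ = δ₀ + Δδmax·L/(Kd + L). When Kd nears the sugar concentration P, allow for depletion by replacing the fraction with [S − √(S² − 4PL)]/(2P), where S = P + L + Kd.
3. Look for saturation. Straight lines supply only Δδmax/Kd and cannot be ranked.
4. Run several hundred refits, changing the initial guesses and deleting one random point, to find unstable fits. Obtain intervals from replicates or bootstrapping, because the refit spread is too narrow.
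5. Plot log Kd against each proton's largest shift change, since extreme constants often belong to small or nearly linear responses.
6. If the large, saturating shifts agree, fit one Kd per sugar, leaving each proton its own δ₀ and Δδmax. Tabulate it with the individual values. This is the key step, because it favors informative curves, while simple averaging lets a poor curve distort the answer.
7. If those shifts conflict, list apparent constants by proton. Suspect this when intervals for log Kd differences exclude zero or the joint fit leaves patterned residuals. Check pH, metals, referencing and multiple occupancy, since 1:1 binding predicts one constant.
8. Rank roughly 10,000 bootstrap draws and report how often each sugar takes each place, to convey uncertainty.
9. Repeat with each proton excluded. Label any order that changes as probe-dependent, and identify the responsible signal.
10. Confirm important preferences with another technique, such as calorimetry, because support for pooling comes from other systems.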